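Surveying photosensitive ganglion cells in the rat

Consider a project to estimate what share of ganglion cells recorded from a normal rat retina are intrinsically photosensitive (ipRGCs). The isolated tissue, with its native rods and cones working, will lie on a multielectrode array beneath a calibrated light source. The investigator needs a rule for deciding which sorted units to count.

The conventional rule counts responses to 10 s steps under synaptic blockade, but silence does not exclude melanopsin. In mice with red-shifted cones, this rule can miss about two thirds of putative ipRGCs. Laboratories differ in their findings, and in rats the undercount is a risk to be checked.

The complementary test uses melanopsin-high and melanopsin-low spectra, matched for cones and bright enough that transient rod saturation is expected. Before adding drugs, interleave ten 10 s steps of each from darkness, 80 s apart. Accept greater sustained or prolonged firing to the high spectrum (t-test, p < 0.0025) without an equivalent onset increase. Because native M-opsin overlaps heavily with melanopsin, rat spectra need fresh validation, ideally with melanopsin knockouts to measure false positives.

Pilot both tests in a few retinas, adding 60 s steps under blockade. Abandon the spectral test if its extra units do not exceed passes with shuffled labels, and lengthen the steps if that recovers most of them. Otherwise, count units passing either validated test, reporting each group separately.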